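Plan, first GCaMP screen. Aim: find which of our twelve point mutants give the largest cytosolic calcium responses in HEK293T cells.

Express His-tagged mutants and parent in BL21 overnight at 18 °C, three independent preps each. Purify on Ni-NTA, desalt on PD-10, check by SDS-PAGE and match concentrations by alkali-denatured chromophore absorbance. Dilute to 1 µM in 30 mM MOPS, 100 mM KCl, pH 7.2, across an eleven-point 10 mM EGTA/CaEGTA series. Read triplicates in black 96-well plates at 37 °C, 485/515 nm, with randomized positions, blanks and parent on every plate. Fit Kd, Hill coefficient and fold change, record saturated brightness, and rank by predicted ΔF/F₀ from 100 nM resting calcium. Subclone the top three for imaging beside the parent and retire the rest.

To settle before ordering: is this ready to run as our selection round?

The ranking will come from purified protein, while the aim concerns living cells, so I want to know how twelve clean titrations could still lead us to discard the best mutant.

The measurement itself looks sound. Ten millimolar EGTA comfortably buffers 1 µM sensor, desalting removes most of the imidazole, and chromophore absorbance is a sensible way to match mature protein. EGTA's affinity depends on pH and temperature, but calculating free calcium for the actual conditions handles that.

I am more troubled by the step from those curves to a predicted cellular response. GCaMP is steeply cooperative and dim at rest, so ΔF/F₀ depends heavily on a small denominator. With a Hill coefficient of roughly three, a twofold shift in apparent Kd changes resting occupancy by up to roughly eightfold. Cytosol contains magnesium, crowding proteins and calmodulin partners that this buffer lacks, and these can shift affinity and baseline fluorescence differently for each mutant. Resting calcium is only assumed to be 100 nM, and the winner also depends on the height and duration of the transient. Expression at 18 °C could also rescue a mutant that folds poorly at 37 °C.

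The parent on every plate would reveal none of this, because it sits in the same simple buffer. Imaging the top three would expose false winners, but it could never recover a better sensor among the nine retired. Point mutants may well lie close enough together to be reordered, and with only twelve, the protein round saves little effort while costing 39 purifications.

I would not run this as the selection round, because I am fairly confident it carries a substantial risk of losing the best cellular performer. My one change is to subclone all twelve and rank them beside the parent in HEK293T cells at 37 °C, using a stimulus that represents the intended application, before retiring any. The titrations can then help explain why the winners work.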